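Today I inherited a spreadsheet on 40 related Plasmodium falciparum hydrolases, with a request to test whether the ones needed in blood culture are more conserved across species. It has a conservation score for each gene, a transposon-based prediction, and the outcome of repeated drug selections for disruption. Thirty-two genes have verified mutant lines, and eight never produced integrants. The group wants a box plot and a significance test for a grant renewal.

The comparison depends on my having an essential group, and so far I have none. Plotting eight against 32 might just compare awkward loci with easy ones, because targeting problems survive any number of reselections.

If around a sixth of dispensable genes resist disruption, I should expect six or seven failures even with nothing essential. That fraction is poorly pinned down, so I will check our records for targets known to be dispensable. Still, most of the eight could be unnecessary for growth.

I will relabel them undetermined, then search for verified knockouts. The transposon column stays separate, since those predictions can also flag dispensable genes.

For whatever remains, I will request DiCre excision, confirmed by PCR and protein loss where measurable, with about four cycles of growth beside mock-treated parasites. Only genes whose loss stops proliferation will join the essential group. Those that keep growing will join the 32.

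Meanwhile, the renewal gets a descriptive plot labelled "dispensable in vitro" and "undetermined". The significance test must wait, and there may prove to be too few essential genes to run it.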